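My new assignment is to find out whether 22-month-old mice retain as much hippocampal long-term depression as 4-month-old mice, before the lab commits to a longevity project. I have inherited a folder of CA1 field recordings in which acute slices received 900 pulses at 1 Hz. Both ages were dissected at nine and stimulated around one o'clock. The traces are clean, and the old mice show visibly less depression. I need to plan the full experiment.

Data like these arise from tissue that is still changing after being cut. In rat slices, 1 Hz LTD emerges over hours, and more slowly with age, even when baseline responses look settled. At four hours, aged tissue can show half the adult effect or less, yet nearly catch up by six. My inherited recordings are time-matched, but they cannot separate a slower rise from a lower ceiling.

The timing evidence is narrow and comes from male rats, so I must establish it for mice myself.

1. I'll log dissection as time zero and hold slices at 28–30°C in carbogenated solution containing, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. The calcium/magnesium ratio stays above 1.5, since a ratio of 1 can delay and shrink LTD.
2. I'll submerge each slice at 25–28°C, let it stabilize for at least 10 minutes, and record at least 10 minutes of baseline.
3. I'll calculate percentage LTD as 100 × (1 − slope 30–40 minutes after the train / baseline slope).
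4. In a pilot, I'll stimulate separate slices from about three hours to beyond seven, and plot LTD against time for each age. This step matters most, because I need both curves to have flattened.
5. For the main experiment, I'll start trains at 5–7 hours, or wherever the pilot puts the shared plateau, with times balanced across ages. That allows about two slices per rig daily.
6. I'll test the age-by-time interaction with slices nested within mice, and confirm that 80 µM D-APV blocks LTD in my window.

A gap that persists on the plateau would support reduced capacity. Nobody knows which window better represents the living brain, and waiting could conceal a real deficit, so I'll report 3–5 and 5–7 hours separately.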